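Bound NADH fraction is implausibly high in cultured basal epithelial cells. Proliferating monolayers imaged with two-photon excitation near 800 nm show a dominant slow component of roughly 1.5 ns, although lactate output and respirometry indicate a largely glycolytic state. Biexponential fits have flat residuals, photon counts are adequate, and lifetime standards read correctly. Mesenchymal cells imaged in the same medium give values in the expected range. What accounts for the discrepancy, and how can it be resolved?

The likeliest explanation is keratin fluorescence being counted as bound NADH. Basal epithelial cells are rich in keratins, which emit in the same band with a lifetime near 1.5 ns, whereas mesenchymal cells largely lack them. NADH is excited weakly at 800 nm, so keratin can dominate. Flat residuals do not exclude this, because two exponentials readily absorb a third component.

Move excitation to 720 to 750 nm and collect at about 440 to 480 nm. The narrower band also removes most flavin bleed-through, the next most likely contributor. Some keratin signal may remain even in mitochondria-rich pixels, because the filaments overlap mitochondria.

To confirm, sweep excitation from 725 to 810 nm. A rise towards 1.5 ns in only the epithelial cells points to keratin. Then image the same fields at 740 and 800 nm before and after 1 µM each of rotenone and antimycin A. NADH should brighten and shorten in lifetime, while keratin remains unchanged and looks diffuse or filamentous. Because glycolytic cells may respond modestly, also test about 1 µM FCCP in another dish, which should dim mitochondrial NADH.

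If contamination persists, compare phasors with detergent-extracted cells that retain their keratin network, or silence keratin 5 or 14 alongside a non-targeting control. Both perturb the cells, so they can flag keratin but cannot supply a correction, and a third exponential is unlikely to isolate it. Report treatment-induced changes in amplitude-weighted mean lifetime rather than absolute bound fractions, checking by immunoblot that keratin abundance is unchanged. The existing 800 nm values should not be taken as evidence against the lactate and respirometry results.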